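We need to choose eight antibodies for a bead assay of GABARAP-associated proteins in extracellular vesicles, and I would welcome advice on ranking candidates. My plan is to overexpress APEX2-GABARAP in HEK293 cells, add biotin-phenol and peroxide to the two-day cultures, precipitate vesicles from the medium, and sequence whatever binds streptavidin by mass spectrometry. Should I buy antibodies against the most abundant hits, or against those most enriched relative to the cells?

Neither ranking would identify GABARAP's neighbours from those samples. In your system, on-dish treatment labels cells while leaving vesicles without detectable biotinylation. The beads would still return a list, because they bind naturally biotinylated proteins and some background, and you could spend your budget on those.

Generate the list from vesicles labelled after pelleting. Take untreated 48 h medium made with exosome-depleted serum and clear it (300 × g, 10 min; 2,000 × g, 20 min). Concentrate it tenfold and precipitate with ExoQuick-TC. Apply biotin-phenol and H2O2 to the intact pellet under live-cell conditions, quench, and lyse in RIPA. Handle the cell labelling separately.

A streptavidin blot should show extra signal over a no-peroxide pellet. Probe alongside for the fusion, Alix, CD81 and calnexin. Then run labelled and unlabelled pellets through the same pulldown, comparing eluates with flow-throughs. Since the polymer also collects non-vesicular material, a hit is not proof of vesicle cargo.

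Order antibodies against the eight candidates most consistently enriched in labelled over unlabelled pellets.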